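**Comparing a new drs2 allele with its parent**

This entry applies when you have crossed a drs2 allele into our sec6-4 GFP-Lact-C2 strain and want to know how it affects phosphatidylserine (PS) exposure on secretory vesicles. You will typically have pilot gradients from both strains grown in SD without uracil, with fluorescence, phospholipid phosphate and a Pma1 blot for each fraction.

1. **Repeat the preparation with sec6-4 cho1Δ expressing the same probe.** Its vesicles lack PS but still fluoresce. This background makes direct mutant-to-parent ratios understate losses.

2. **Grow all three strains in one medium with 1 mM ethanolamine.** The cho1Δ strain needs the supplement, and background depends on medium. Prefer rich medium if viability allows. In SD, background may be two-thirds of the parent signal, a provisional figure that cannot replace your own control.

3. **Shift to 37 °C for two hours and purify with 0.1 M NaCl.** Salt limits nonspecific binding but does not eliminate background.

4. **Calculate fluorescence per phospholipid around the shift-dependent lipid peak containing Pma1.** These features identify the vesicles.

5. **Calculate (mutant − cho1Δ) / (parent − cho1Δ).** This step matters most, because with a two-thirds background, a 30% raw drop means about 90% loss. It assumes equal background and a linear response.

6. **Test against both controls across independent preparations, and report uncertainty.** Subtraction magnifies noise. Matching cho1Δ means no detectable exposed PS, while overlapping controls make the assay uninformative.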